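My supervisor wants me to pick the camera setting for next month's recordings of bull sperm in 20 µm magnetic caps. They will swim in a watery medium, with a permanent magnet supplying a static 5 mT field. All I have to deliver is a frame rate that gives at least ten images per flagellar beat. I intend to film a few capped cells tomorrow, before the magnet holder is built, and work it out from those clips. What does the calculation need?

The obvious thing is to count beats in tomorrow's clips and multiply the frequency by ten. Does it matter that the magnet will be missing?

It would if I were predicting speed. At 5–10 mT these swimmers cover their paths about 1.6 times as fast, so a speed taken without the magnet would be roughly 40% low. But that gain comes from extra distance on each beat, while the beat rate shows no measurable change. My camera setting depends only on the approximate beat rate, and the field-free clips will give me that.

I'll film for three seconds at 500 frames per second, count full side-to-side cycles of each cap, and divide by three to get beats per second. Then I'll multiply the highest frequency by ten and round up generously to allow for livelier cells. Any beat up to 50 per second would be covered by 500 frames per second.

There is no reason to wait for the holder. I'll record tomorrow without the magnet and choose the frame rate from those clips.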